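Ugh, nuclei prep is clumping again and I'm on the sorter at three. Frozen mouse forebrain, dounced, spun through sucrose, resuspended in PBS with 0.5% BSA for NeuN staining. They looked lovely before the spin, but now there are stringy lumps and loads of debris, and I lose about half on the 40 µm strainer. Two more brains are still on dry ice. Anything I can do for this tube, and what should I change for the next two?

Stringy lumps are almost certainly DNA from ruptured nuclei, probably damaged during pelleting or resuspension.

Dilute this tube in cold PBS with 1 to 2% BSA and 3 mM magnesium chloride, mix gently with a wide-bore tip, and filter through a prewetted strainer without forcing lumps through. Avoid further spins. DNase can help, but skip it if you need DNA or chromatin afterwards.

For the next brain, dounce minimally and keep magnesium throughout. Leave the pellet under buffer on ice for ten minutes before resuspending. If time is tight, skip sucrose, filter, and spin at 500 g for five minutes in a cold swinging bucket, letting DAPI and singlet gates exclude debris.

Keep the last brain frozen until that prep looks good, and refilter just before sorting.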